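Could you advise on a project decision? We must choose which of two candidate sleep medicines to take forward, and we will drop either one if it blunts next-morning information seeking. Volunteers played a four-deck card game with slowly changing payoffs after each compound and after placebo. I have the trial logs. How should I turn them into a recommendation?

Before clearing either compound, separate exploration from lingering repetition. A last-choice bonus misses older habits, which resemble uncertainty avoidance, so a compound weakening both habit and exploration can look harmless.

Track every deck's history from zero with H ← H + α(chosen − H), where chosen is 1 or 0. Fit P ∝ exp[β(μ + φU + ρH)], with μ the Kalman-estimated payoff and U, provisionally, the number of distinct other decks tried since that deck.

Give each compound hierarchical shifts on β, φ, ρ and logit α. Base your recommendation on the φ shifts and their intervals.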